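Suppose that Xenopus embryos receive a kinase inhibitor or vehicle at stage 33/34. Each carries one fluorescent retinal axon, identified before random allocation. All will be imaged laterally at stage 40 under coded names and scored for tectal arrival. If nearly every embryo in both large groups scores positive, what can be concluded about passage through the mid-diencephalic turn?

Observer bias is the familiar worry, but coding deals with it.

A yes/no endpoint also invites caution, since it can stay positive when only a fraction of a system works. Reporters of bacterial secretion, for example, miss moderate inhibitors, probably because only a severe block changes their signal. In a bulk-labelled tract, arriving axons similarly disguise stalled neighbours, so thinning beyond the turn must be measured.

This masking requires several axons to contribute to one score. Here each score belongs to a single axon chosen before treatment, and every lasting stall produces a negative.

Arrival frequency can therefore be read directly. Report both proportions with a confidence interval for their difference, and conclude that, at this dose, nearly all sampled axons pass the turn by stage 40.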